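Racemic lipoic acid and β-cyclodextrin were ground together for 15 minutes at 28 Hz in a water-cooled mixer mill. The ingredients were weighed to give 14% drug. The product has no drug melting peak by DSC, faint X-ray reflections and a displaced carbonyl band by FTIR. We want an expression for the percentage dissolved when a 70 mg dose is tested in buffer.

Follow the drug from balance to vessel. A powder mass m at nominal loading L should contain mL of drug. However, ball impacts produce local heat and shear despite cooling, so only a fraction R may survive. For lipoic acid, losing a third or more is plausible, although evidence is limited.

If a fraction f of the survivor dissolves, the vessel contains fRmL. Dividing by the nominal dose gives:

Apparent fraction dissolved = fR.

Drug loss therefore mimics incomplete dissolution. DSC, diffraction and FTIR cannot supply R, because depleted powder can resemble a good complex.

Measure it independently. Sonicate several fresh portions in 1:1 methanol and water, filter, and run HPLC at 215 nm, checking extraction with an unmilled blend. Then:

Measured loading M = intact drug mass / powder mass.

R = M/L, allowing for moisture.

Required powder m = 70 mg/M.

Percentage dissolved = 100 × dissolved mass/(mM).

If R remains low after longer extraction and accounting for jar residues, try spray-drying or freeze-drying, since increasing m also adds any degradation products.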